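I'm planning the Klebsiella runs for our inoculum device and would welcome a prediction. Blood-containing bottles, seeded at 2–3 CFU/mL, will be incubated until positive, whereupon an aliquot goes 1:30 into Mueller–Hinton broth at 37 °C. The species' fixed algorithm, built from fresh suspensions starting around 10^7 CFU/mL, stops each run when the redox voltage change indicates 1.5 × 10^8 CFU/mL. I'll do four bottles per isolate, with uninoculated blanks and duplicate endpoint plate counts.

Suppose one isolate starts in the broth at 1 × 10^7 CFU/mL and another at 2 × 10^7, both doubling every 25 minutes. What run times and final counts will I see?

I'd expect roughly 100 minutes for the isolate starting at 1 × 10^7 and 75 minutes for the one at 2 × 10^7, plus any short lag, with both finishing near 1.5 × 10^8 CFU/mL.

The first needs a 15-fold increase, which is 3.9 doublings, or 98 minutes. The second needs 7.5-fold, which is 2.9 doublings, or 73 minutes. Starting twice as dense saves one doubling, and because the device stops on the redox signal, the head start mostly changes when it stops.

Would it matter if a bottle sat for hours after flagging? It could get denser, but your stated starting densities already account for that, and both are close to the calibration's. Stationary cells might lag, but they then go through three or four doublings in fresh broth. Most of the signal comes from the last couple, when they're growing like the calibration cultures. So waiting could lengthen a run without appreciably moving its endpoint. Allowing for plating scatter, expect roughly 1–2 × 10^8 CFU/mL from both.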